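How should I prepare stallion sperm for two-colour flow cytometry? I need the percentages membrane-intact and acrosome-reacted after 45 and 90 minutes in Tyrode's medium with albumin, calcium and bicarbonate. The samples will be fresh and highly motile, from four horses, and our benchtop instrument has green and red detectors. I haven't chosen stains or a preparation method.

Best answer: Start by asking which cells will reach your analysis. A cytometer needs separate particles, and whenever one class of material is harder to recover, it looks scarcer than it is. Crab physiologists can mistake dissection losses for hormone release, because the hormone-rich bits of the storage organ tear off easily.

Your easily lost bits are the motile sperm, which agglutinate in capacitating medium. Gate out the clumps after live staining and you'll underestimate integrity by around 20–30 points, while overestimating total acrosome reaction.

You therefore need to disperse them, but that damages membranes, so lock in the viability result beforehand. Use an amine-reactive fixable dye for 30 minutes in PBS, followed by 2% paraformaldehyde. Wash, incubate for 10 minutes in 1% Triton X-100, wash, and resuspend in Accumax with FITC-PSA. These cells are permeabilized, so PSA-dim means reacted. Score total motility separately, and if it exceeds percent intact by more than a few points, check a drop for surviving clumps.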